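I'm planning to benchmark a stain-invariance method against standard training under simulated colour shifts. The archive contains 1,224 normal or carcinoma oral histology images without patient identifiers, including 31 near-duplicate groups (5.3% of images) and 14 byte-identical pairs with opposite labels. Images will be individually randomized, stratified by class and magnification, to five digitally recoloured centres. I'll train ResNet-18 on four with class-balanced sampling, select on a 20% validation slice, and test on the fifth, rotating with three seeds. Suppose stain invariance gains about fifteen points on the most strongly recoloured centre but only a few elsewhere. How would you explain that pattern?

Stratified randomization gives five centres of about 245 images that differ systematically only in their applied colour. A fifteen-point accuracy gain therefore corresponds to roughly 37 additional correct images.

Duplicates crossing between training and test sets could distort scores, but there are only about 65 near-duplicate images, or 13 per centre. Even if all favoured one method, they would explain about five points, and both methods actually see the same duplicates. The contradictory pairs contribute only five or six images per centre and mainly lower the attainable score. Neither group should concentrate in the most strongly recoloured centre.

Different fields from the same patient could cross the split much more often. That may inflate absolute performance for both methods, but the overlap is similar across centres, so it would not by itself make the margin track recolouring strength.

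The likeliest explanation is real robustness to the imposed colour shift. When a mildly recoloured centre is held out, its appearance lies within or near the range of the four training centres, so standard training already copes and little remains to gain. Holding out the extreme centre demands extrapolation: colour-dependent features fail, and validation drawn from the training centres cannot select against that failure. The invariant method loses less. Per-centre scores should accordingly show a baseline dip at the extreme centre and a flatter profile for stain invariance. This supports robustness to these simulated shifts, while performance on new patients or real laboratories remains unmeasured.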